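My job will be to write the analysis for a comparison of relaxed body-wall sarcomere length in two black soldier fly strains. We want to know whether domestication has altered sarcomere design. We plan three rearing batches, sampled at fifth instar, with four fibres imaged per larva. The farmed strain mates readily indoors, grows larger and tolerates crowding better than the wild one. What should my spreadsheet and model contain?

Strain isn't the only thing separating these animals, since one group is also bigger. Anything that independently pushes a score upward will flatter whichever group has more of it. I remember that listeners judging a tone's direction tend to say "up" for high tones, even falling ones.

Size could be my equivalent of pitch height. Drosophila sarcomeres can lengthen within an instar, so ordinary growth might make the farmed strain look redesigned. With conflicting reports there, and a different species here, I need a pilot plot of sarcomere length against fibre length in each strain.

So the spreadsheet needs muscle identity and attachment-to-attachment length, with the same muscle used throughout. I'll add body shape and crawling, since in Drosophila Tubby shortens sarcomeres and reduced contraction can lengthen them. We'll preset a shared fibre-length window from our pilot, rather than copy Drosophila's 400–500 µm. Then I'll average eligible fibres per larva and fit `sarcomere_length ~ strain + fibre_length + batch`, checking whether the slopes differ.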